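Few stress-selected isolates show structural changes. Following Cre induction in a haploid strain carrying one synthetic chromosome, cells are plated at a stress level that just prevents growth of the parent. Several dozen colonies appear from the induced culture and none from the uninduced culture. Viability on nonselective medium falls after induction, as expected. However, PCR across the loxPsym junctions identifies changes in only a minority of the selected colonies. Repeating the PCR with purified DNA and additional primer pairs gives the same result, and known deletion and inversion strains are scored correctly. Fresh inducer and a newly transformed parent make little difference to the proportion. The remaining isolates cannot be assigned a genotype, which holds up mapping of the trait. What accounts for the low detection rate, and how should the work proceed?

The PCR is probably accurate, and most colonies may be unrearranged. The blank control shows only that growth depended on induction. The drop in viability shows that Cre acted in the culture, but not that it acted in the survivors, and this killing favours cells that escape recombination. Why these grow only after induction is unclear, though temporary tolerance is possible.

Repeat the selection with a Cre reporter such as ReSCuES, a URA3/LEU2 cassette between inverted wild-type loxP sites that switches cells from Ura+ to Leu+. Plate under stress without leucine and expect fewer colonies. Genotype these too, since the reporter records only Cre activity.

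Meanwhile, sequence a few random PCR-negative isolates. The rearranged fraction is roughly p + (1 − p)q, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives.

Before mapping, establish which isolates are heritably resistant. Streak them without stress or inducer, lose the Cre plasmid, and spot dilutions beside the parent at the original stress level and two higher ones. Include the rearranged isolates, whose changes may be incidental.

If resistance disappears, drop those isolates. To identify what permits survival, test solvent alone, an induced empty-vector strain and an induced Cre strain lacking loxPsym sites, plating equal viable counts. In future, wash out the inducer, allow about a day of recovery, and select at a level that also stops the induced controls.

If resistance persists, sequence those isolates and the parent, examining read depth as well as breakpoints. Duplications and extra chromosomes retain every parental junction, so they look normal in your PCR. Use long reads for ambiguous structures. Where the synthetic chromosome is truly unchanged, look for mutations elsewhere, then backcross and sequence pooled resistant segregants to map the trait.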